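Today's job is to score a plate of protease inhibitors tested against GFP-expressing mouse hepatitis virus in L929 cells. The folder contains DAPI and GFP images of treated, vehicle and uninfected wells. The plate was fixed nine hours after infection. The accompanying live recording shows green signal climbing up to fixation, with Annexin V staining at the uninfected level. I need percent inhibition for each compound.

With this virus, dying syncytia can lose GFP by about 24 hours while staying attached, and I would then need to find them as clusters of DAPI nuclei. This plate was fixed at nine hours, with fluorescence rising and no excess death, so fused cells should still be green. Ordinary GFP scoring will do. I will set the threshold from uninfected wells, measure the fraction of nuclei in green regions, and calculate 100 × (vehicle − treated) / (vehicle − uninfected) from the plate's control means, keeping nuclear counts alongside to flag toxicity.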